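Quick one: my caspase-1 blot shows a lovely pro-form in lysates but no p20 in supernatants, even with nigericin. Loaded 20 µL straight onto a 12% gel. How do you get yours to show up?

Most likely you just need to concentrate the supernatant, because 20 µL usually holds too little p20 to see.

Use about a million macrophages per 0.5 to 1 mL. Prime with LPS at 100 to 500 ng/mL for three to four hours, then switch to serum-free medium with 10 µM nigericin for 45 to 60 minutes. Leaving out serum matters, since concentrated albumin wrecks the lane.

Spin out the cells, then mix 500 µL of supernatant with 500 µL methanol and 125 µL chloroform. Spin at top speed for five minutes and remove the upper layer, sparing the interface. Add 500 µL methanol, spin again, dry the pellet briefly, boil in 25 µL sample buffer and load it all. Overdried pellets barely dissolve. Precipitation with 10% TCA and cold acetone washes also works.

Your 12% gel will do, though 15% is better. Use a 0.2 µm membrane and a modest transfer time, and check that your antibody recognises cleaved p20 in your species, since many detect only the pro-form or p10.

If it's still blank, measure IL-1β and LDH in some saved supernatant. If neither rises with nigericin, suspect the priming, the nigericin or the cells (RAW 264.7 lack ASC). If both rise, change the antibody, or lyse cells and medium together to capture all the p20.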